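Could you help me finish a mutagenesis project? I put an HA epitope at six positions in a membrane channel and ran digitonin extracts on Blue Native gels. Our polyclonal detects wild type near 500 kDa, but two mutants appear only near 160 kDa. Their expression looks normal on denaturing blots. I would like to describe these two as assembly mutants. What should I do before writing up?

Bands like these arise when a complex survives extraction and then binds enough antibody to be seen. Binding can differ between assembly states, so even a polyclonal may reveal your small species while overlooking the large one.

1. Verify detergent solubility and membrane delivery, using fractionation and protease accessibility with a protected control protein.
2. Most importantly, split each extract between two native blots, for polyclonal and anti-HA. Titrate both and vary the exposure. Include untagged wild type, a functional tagged variant, and a null if available.
3. Since anti-HA can also fail, assay cellular transport and seek wild-type conductance among at least 100 bilayer insertions from three or more membranes. Crude fractions require a null control.
4. For conflicting results, consider mass spectrometry of gel slices.

A specific 500 kDa band on either blot establishes some assembly. Retained activity without it leaves the question open. Claim impaired assembly or stability only when both antibodies show exclusively smaller forms and function agrees. How often such blots mislead is unknown, so check both mutants.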